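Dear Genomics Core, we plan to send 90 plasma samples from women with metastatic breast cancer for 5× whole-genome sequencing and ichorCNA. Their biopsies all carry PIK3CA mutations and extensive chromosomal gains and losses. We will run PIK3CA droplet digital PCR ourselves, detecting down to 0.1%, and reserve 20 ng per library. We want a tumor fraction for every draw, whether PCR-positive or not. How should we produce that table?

Dear colleagues, most clients worry about having enough DNA, but 20 ng is ample for these libraries.

We would give more thought to the rows where a test for one target finds nothing and a broader estimate has to take over. Failing to find one feature of a mixed population does not count that population. Nor does the broader estimate necessarily keep falling as its true signal fades.

If you entered PIK3CA-negative draws as under 0.2%, some women with plentiful tumor DNA could appear almost clear. Heterogeneity, clonal evolution or assay failure might cause such misses, though none is established. Copying in ichorCNA's figures has its own risk. In some datasets they stall around 5%, despite low-purity settings, while in many they drop below 3% or to zero. The reason for the difference is unknown.

The PCR limit should therefore set no ceiling in your table, and we need to find the sequencing floor for this project. Please add healthy plasmas, which we will keep out of the reference panel, and patient plasmas with independent evidence of low burden. Donors alone can make the floor look too low. We will mark any plateau values as unquantifiable, and note that zero does not exclude tumor DNA. PCR-negative draws clearly above the floor should keep their estimates as plausibly real, pending comparison with the biopsy profile and neighboring draws.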